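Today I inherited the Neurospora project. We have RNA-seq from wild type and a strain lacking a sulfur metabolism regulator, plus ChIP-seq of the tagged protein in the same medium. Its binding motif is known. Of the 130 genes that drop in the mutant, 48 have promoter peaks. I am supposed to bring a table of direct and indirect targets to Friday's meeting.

Writing "indirect" beside the other 82 could bury real targets. ChIP needs both crosslinking and antibody access, so an occupied site can give no peak. For one yeast factor, about a third of sites go unseen, often near transcription starts. I don't know our rate, so I'll check how many independently established targets we recover.

First I'll look for another good ChIP dataset. It may rescue many genes, although two negatives won't exclude binding. Then I'll scan all 130 promoters for the motif, continuing just past each start site.

A promoter peak over a motif earns "likely direct," while diffuse gene-body signal doesn't count. A motif alone earns "candidate direct, binding unconfirmed," since short motifs occur by chance. Only genes with neither get "likely indirect."

Sulfur pathway genes with proximal motifs go first for testing without crosslinking or antibodies. If our motif contains adjacent pyrimidines, I can look for footprints by comparing UV damage in cells and naked DNA. Mutating the motif would tell me whether it controls expression.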